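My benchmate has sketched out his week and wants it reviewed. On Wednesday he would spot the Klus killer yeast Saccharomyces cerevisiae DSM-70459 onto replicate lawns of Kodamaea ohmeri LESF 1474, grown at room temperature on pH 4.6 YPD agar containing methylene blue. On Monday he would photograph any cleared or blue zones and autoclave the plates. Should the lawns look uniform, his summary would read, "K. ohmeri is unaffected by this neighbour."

Reading zones at day five is the usual approach, but it detects only inhibition and death. With these two strains, a white halo rich in elongated cells comes later, with no clearing, staining or measurable killing. His summary would be wrong.

He should take Monday's photographs, keep incubating, and log rings separately, starting with checks on alternate days for a fortnight. When a ring forms, he should compare it with distant lawn for the proportion of elongated cells and, using equal cell numbers plated on YPD, for survival. He should also spot the producer next to a derivative cured on YPD with 5.0 µM cycloheximide, verified to have lost both the Klus-encoding satellite RNA and its ability to kill a sensitive lawn.

"Do we actually know what makes the cells stretch?" he asks.

Only partly. The halo vanishes when the satellite is removed. Klus protein is the likely trigger, but curing could alter something else the producer releases or uses up. He should cancel Monday's autoclave run and call a ring that curing removes "satellite-dependent."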